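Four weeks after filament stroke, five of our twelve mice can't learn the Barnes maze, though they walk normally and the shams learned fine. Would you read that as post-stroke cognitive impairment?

Not yet. It could be cognitive impairment, but filament stroke can also damage vision, and normal walking doesn't show that a mouse can use distant cues. With five failing outright, I'd check these in order:

- They may have hippocampal or thalamic damage. Mice with small posterior communicating arteries, common in B6, can lose posterior cerebral flow when the common carotid is closed or the filament coating is long. That can cause a real memory deficit, but you should report it as accompanying direct injury. Compare Nissl or NeuN sections from learners and failures, blind. To spare these regions next time, keep the common carotid open throughout, use a coating of about 1.5 mm and temporarily tie the pterygopalatine artery to limit collateral flow. This may not work in every lab, so check posterior sections in a pilot.
- They may see poorly. The filament can interrupt the ophthalmic supply on one side, while the infarct compromises vision on the other. Test optomotor responses in both directions and collect the eyes. If vision is poor, use an odour-based memory task.
- They may have a turning bias or neglect, which straight walking can hide. Look for one-way circling in the tracks and run a corner test.
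- They may not be motivated to escape. If they find the hole but don't enter, score latency and errors to the first visit, and add habituation to the escape box.

The quickest way to sort this out is to review your videos, then run all the mice for two days with the escape hole clearly marked and moved between trials. Mice that head for the marker but fail the hidden version probably have a spatial learning deficit. Failing both points to vision, attention or motivation. A large marker is easier to see than wall cues, so keep the optomotor test too.

If those controls are clean and a second task agrees, I'd call it cognitive impairment. Analyse all twelve against the shams, since selecting the five inflates the effect. If the confounds persist, distal occlusion spares the eye and avoids direct hippocampal infarction, though its deficits are milder.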